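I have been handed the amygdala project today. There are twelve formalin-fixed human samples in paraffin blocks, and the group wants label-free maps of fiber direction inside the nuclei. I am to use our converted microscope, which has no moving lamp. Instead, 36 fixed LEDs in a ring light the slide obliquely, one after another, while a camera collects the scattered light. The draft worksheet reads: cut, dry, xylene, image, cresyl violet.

The ring changes how the light arrives, but my signal still depends on refractive index differences in the section. Paraffin probably enhances those around fibers, so I need to move imaging ahead of xylene. Following the draft would leave nearly transparent tissue, with convincing tracts beside the amygdala and noise within its gray matter. Cresyl violet would bring back only some orientations.

I will cut at about 5 µm, dry below the melting point of the wax, clean the bare glass and image with the paraffin intact. Our preset for stained slides may saturate, so I will set one exposure on the waxed section for all 36 LEDs. Each frame gets divided by its own LED's blurred, normalized diffuser frame. Peaks about 180° apart then give me the orientation, (φ₁ + φ₂)/2 modulo 180°.

Support for the gray matter benefit is mostly qualitative. I therefore want clear peak pairs inside the nuclei, with coherent directions repeated in the next section. Good tracts alone cannot tell me that. Only then will I stain and rescan for nuclear boundaries.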